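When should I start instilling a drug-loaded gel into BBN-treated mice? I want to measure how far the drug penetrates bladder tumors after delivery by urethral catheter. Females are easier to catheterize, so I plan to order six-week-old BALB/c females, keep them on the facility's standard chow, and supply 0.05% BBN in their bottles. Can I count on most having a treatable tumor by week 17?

No. Expect bladder cancer in less than a fifth of evaluable animals, while more than four-fifths develop cancer of the renal pelvis or ureter, upstream of your gel. This is how Japan SLC females behave on Oriental Yeast MF chow. Whether it carries over to other vendors, feeds or facilities is an open question, so work through these steps before placing a large order.

1. Pick the animal for the site. C57BL/6J males are the choice for bladder cancer, though catheterizing them is much harder. C57BL/6J females won't solve that on your schedule, because 17–20 weeks is too short for them to develop tumors.

2. Settle on one diet and write it down. Standard chow is the choice for upper tract tumors. Purified AIN-93G without added alanine, introduced a week ahead of BBN, leaves BALB/c females with almost no upper tract cancer at week 17, for reasons still unexplained. It also prevents severe weight loss, and close to half develop bladder cancer.

3. Pilot a few cages of your own females on your chow, measuring weight and water use. Be ready for severe weight loss despite normal drinking, and for up to about a third to die unexpectedly. Upper tract cancer is the probable cause, though benign obstruction or toxicity may account for some deaths.

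4. When a mouse declines, dies or reaches week 17, section her bladder, both renal pelves and both entire ureters. Tumors often affect just one side. If some mice cannot be examined, give incidence as a range from confirmed cases divided by all mice to confirmed cases plus unexamined mice divided by all mice.

If the pilot animals stay well and have no upper tract tumors, recheck feed, supplier and BBN consumption. If they sicken without such tumors, seek another cause. If the sick ones have invasive upper tract cancer, drop that setup for your gel. Use C57BL/6J males if you can deliver to them, and otherwise pilot BALB/c females on the purified diet, budgeting for fewer than half to bear bladder cancer.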